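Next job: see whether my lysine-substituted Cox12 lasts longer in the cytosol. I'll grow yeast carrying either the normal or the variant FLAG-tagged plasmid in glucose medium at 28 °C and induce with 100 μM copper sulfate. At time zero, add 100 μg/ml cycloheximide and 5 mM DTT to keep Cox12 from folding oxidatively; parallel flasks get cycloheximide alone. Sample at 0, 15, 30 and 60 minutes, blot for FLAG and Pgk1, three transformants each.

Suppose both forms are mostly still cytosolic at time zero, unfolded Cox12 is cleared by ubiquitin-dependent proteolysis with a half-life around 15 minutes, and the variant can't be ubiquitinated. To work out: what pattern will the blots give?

Let's put the clocks side by side. Cycloheximide stops translation within a few minutes, and DTT enters cells on a similar timescale. Against a 15-minute half-life, that gives at most a small initial lag, and our hour covers four half-lives. Since both forms start mostly in the cytosol, we have little protected mitochondrial protein to hide the decay.

Could DTT change the degradation machinery itself? The ubiquitin-activating and conjugating enzymes need reduced cysteines, and the cytosol already contains millimolar glutathione. DTT can attack their thioesters, but at 5 mM that should be slow beside enzymatic transfer and recharging, which take seconds. It also stresses the endoplasmic reticulum, but cycloheximide blocks the new protein synthesis that response needs. We would need a severalfold slowdown to blur our comparison, and that is unlikely.

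Does anything run out? Copper catalyses DTT oxidation, but we have fiftyfold more DTT than copper, so it would take many catalytic cycles. In the usual acidic selective medium, little DTT is in the reactive thiolate form, and a fresh addition should largely last the hour. Ubiquitin also declines once synthesis stops, but over roughly hours, whereas three quarters of our substrate is gone in 30 minutes. Either effect might soften the last point without erasing the difference.

So with DTT, we expect normal Cox12 at roughly 100, 50, 25 and 6 percent at 0, 15, 30 and 60 minutes, perhaps with a faint persistent band from protein already imported. The variant should stay near its starting intensity, and may start stronger because it accumulated during induction. Pgk1 should stay flat. With cycloheximide alone, some normal Cox12 can be imported and oxidatively folded, so we expect less loss, levelling off according to how much escapes, while the variant again persists. The variant lasts longer, most clearly in the DTT lanes at 30 and 60 minutes.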